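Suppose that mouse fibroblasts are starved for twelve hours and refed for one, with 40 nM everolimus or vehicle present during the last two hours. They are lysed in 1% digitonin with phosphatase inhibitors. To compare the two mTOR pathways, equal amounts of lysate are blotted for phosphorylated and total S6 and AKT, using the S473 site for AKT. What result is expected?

The prediction draws on a drug's reputation for selectivity, which is dependable only for the property on which it was established. Trouble arises when a rule about activity is used to forecast which proteins remain together after extraction. This very treatment lowers both Rictor and Raptor in mTOR immunoprecipitates, by an unknown mechanism.

In the present case, however, every measurement concerns substrate phosphorylation. The phosphates were attached before lysis, and their detection does not require either complex to survive it. The familiar rule for brief rapalog treatment therefore applies. Run the blots as planned, divide each phosphoprotein by its total, and expect phospho-S6 to fall while phospho-AKT remains near the vehicle level.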